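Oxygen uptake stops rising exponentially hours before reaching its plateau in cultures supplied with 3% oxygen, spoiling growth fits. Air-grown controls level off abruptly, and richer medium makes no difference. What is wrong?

Most likely nothing is faulty, and your cultures are becoming oxygen limited gradually, as expected at 3% oxygen. Two effects probably contribute, though their shares are uncertain.

First, the same uptake removes a seven times larger share of headspace oxygen than in air. Oxygen dips during any sealed measuring phase and drifts down as respiration rises, so the driving force for transfer shrinks as demand grows. Check the raw oxygen trace for both.

Second, the medium holds only about 30 µM at saturation, against roughly 220 µM with air. Respiration slows as dissolved oxygen approaches the cells' half-saturation range. Air-grown cultures cross that range just before the plateau, giving a sharp corner, whereas at 3% the crossing can take much longer. Richer medium cannot help with either effect.

For the next run, I would change three things:

- Fit only the early, straight part of ln(uptake rate) against time, since the shoulder biases the growth rate downward. Start with points below about a third of the plateau, and check that lowering the cutoff leaves the slope unchanged.
- Inoculate five to ten times more thinly, which adds two or three doublings before limitation, provided your instrument can resolve the low rates.
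- Halve the fill volume or shake faster, so that dissolved oxygen stays high for longer.

Running two fill volumes side by side is also the quickest test. If the bend moves to a higher uptake rate in the smaller fill, oxygen supply is responsible. If it stays put, check the sensor calibration at 3% and compare against OD, since cells adapting to low oxygen can change their uptake per unit biomass.

Should the usable window remain too short, fit early OD samples or use a fermenter with dissolved oxygen control.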